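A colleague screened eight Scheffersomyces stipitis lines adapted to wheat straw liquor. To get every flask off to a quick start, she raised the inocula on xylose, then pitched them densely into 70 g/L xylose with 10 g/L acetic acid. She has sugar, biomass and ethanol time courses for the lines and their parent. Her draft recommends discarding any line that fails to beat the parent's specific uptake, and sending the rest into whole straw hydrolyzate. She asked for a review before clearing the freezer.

Xylose uptake in a dense culture depends heavily on the sugar the inoculum grew on, because the pitched cells do most of the work. These cells arrived fully induced. In whole hydrolyzate, they will use glucose first and must induce xylose metabolism with acetic acid present. A line that improved at this transition could trail the parent in her screen and still lead in the process. She should keep all eight until she has done the following.

1. Grow each line and the parent in two defined media, identical except for 50 g/L glucose or xylose. Both are needed, since glucose alone could hide gains in induced capacity.
2. Harvest at a matched stage with sugar still present, as running out of glucose can lift repression. Wash without sugar and promptly pitch at an optical density of 40–50.
3. Ferment 70 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, in replicate, at equal pH and aeration. The acid-free flasks distinguish generally better switching from acid-tolerant switching.
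4. Compute q = fall in xylose concentration / (elapsed time × mean biomass concentration). Count from pitching, lag included, to a shared time before any culture exhausts its xylose. Record ethanol yield.
5. Rank against the parent within each preculture, and calculate q(glucose-grown)/q(xylose-grown). A switching index near one means that prior growth on glucose costs little. Test for a strain × preculture interaction before pooling anything.
6. Where rankings conflict, follow the glucose-grown one for this process. Confirm finalists in straw hydrolyzate using volumetric as well as specific rates, since a line that is fast per cell may grow poorly there.

Reversal is a possibility with thin evidence and no established mechanism. However, the sugar a line was adapted on cannot tell her which preculture will reveal its advantage, so she needs to try both.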